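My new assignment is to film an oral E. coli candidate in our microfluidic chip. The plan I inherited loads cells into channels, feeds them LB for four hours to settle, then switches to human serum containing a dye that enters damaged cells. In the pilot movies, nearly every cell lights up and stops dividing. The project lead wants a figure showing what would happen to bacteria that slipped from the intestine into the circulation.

Those four hours of feeding matter more than my imaging settings. They make this a movie of LB-grown cells, and the same strain might divide in serum after growing in minimal medium. Watching single cells does nothing to remove that dependence.

I need two arms, one in LB and one in M9 with 0.4% glucose, with no added iron, yeast extract or casamino acids unless required. Each must keep its own medium from flask through chip, because settling everything in LB could erase the difference. I will match growth phases, flush with PBS containing calcium and magnesium, and introduce normal or heat-inactivated serum. Both arms need sensitive and resistant controls.

I will count divisions as well as stained cells, and check parallel tubes by plating for CFU at three hours divided by starting CFU. The figure will show both arms across separate days, with the higher survival driving our conclusion.

Minimal medium's resemblance to the gut rests on sparse mouse evidence. If the arms disagree, I will prioritize washed fecal bacteria from singly colonized mice, loaded without any feeding period.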